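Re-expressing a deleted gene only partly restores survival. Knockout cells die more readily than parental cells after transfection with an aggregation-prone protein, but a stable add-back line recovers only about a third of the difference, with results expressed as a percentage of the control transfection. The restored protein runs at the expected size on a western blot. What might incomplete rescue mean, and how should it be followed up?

Partial rescue most often means that the add-back does not reproduce endogenous expression, or that some of the phenotype belongs to the knockout clone itself. A band of the right size says little about dose, activity or how many cells express it. I would check these in order:

1. Expression may be wrong or patchy. If only a third of the cells express the protein, a third of the rescue is what you would expect, and excess protein can also be harmful. Blot a dilution series beside parental lysate and immunostain for uniformity and localisation. Then sort for near-endogenous expression or titrate an inducible construct.

2. The knockout may carry clonal or off-target changes. Test two or three independent clones, or fresh knockout pools made with different guides. If these are less sensitive than your clone, the add-back may already be rescuing everything attributable to the gene.

3. The lines may receive different toxic loads. Normalising to a control transfection does not correct for differences in efficiency or expression. Use a fluorescently tagged construct and a viability dye to compare death at matched fluorescence by flow cytometry, including floating cells.

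4. The control may itself be toxic. If the knockout impairs protein quality control, even a tag or non-aggregating variant may kill cells, and dividing by it understates both vulnerability and rescue. Check the raw control values, then normalise every construct, including the control, to each line's wells given reagent without DNA. Keep your current denominator only if the control is harmless in every line.

5. The construct may be only partly functional. A tag can interfere, or the cells may need another isoform. Sequence the insert, test a known activity of the protein and try an untagged version.

Start with the staining and flow comparison, using parental cells, the add-back and a knockout carrying empty vector that went through the same selection. Add the original knockout, since the vector itself may sensitise cells, and give each line reagent-only wells. Run at least three independent experiments and put a confidence interval on the rescue, because a ratio of differences is noisy. Include a lower DNA dose, as a heavy challenge can overwhelm real protection.

If rescue remains partial, repairing the endogenous locus is the cleanest test. Full recovery implicates the add-back construct, while a persisting gap points to the clone's background.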